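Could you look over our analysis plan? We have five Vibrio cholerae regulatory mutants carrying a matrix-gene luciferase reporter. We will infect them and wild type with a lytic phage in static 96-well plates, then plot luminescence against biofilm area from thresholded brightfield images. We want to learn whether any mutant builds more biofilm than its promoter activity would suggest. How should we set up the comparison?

A dark object in a phage-infected well need not be biofilm that depends on the matrix polysaccharide VPS. At least one lytic phage causes some biofilm-defective V. cholerae mutants, including cells without VPS, to form aggregates that wild type does not. If your threshold accepts these, a dim reporter could be paired with a large area, which is just the pattern you are seeking.

First image a few infected wells of ∆vpsL, a VPS-null strain, and wild type for the whole run. Normalize local contrast, threshold, and inspect the masks, scoring with and without a maximum object area. If the uncapped null is near zero relative to wild type, omit the cap. Otherwise, set it between the null's aggregates and wild-type biofilms, and remove larger objects from every well. If no cutoff separates them, label the matrix instead.

The reporter gives a check on your ranking that needs no segmentation, though it measures promoter activity and not deposited matrix. Make your plot once the infected null reads near zero and wild-type biofilm still counts.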